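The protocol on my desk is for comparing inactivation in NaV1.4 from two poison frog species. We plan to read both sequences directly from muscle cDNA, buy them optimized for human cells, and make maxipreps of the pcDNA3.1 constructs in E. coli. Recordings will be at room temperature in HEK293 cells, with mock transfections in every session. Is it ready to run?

The obvious worry is the cells' own small currents, but the mock transfections will measure those.

I'm less easy about tailoring a long sequence to one host and then manufacturing it in another. An optimizer has no reason to remove a feature that troubles only the second host, and may even add one. Repeats or accidental bacterial promoters are plausible culprits, and any cell that sheds the offending stretch probably gains on its neighbours as the culture grows.

Our genes will be tailored to human cells, yet must survive many generations in a maxiprep flask. I should expect deleted or rearranged plasmids. If one construct suffered more than the other, I might even mistake its missing current for a species difference.

The order needs changing, then. Routine codon optimization can leave these frog genes unstable, whereas recoding them to differ as much as possible from the native DNA can stabilize them. That rests on very few genes, but they are the kind I'm cloning.

For every amino acid I'll take the synonymous codon furthest from the frog's, then clear out new repeats, promoter-like motifs, extreme GC content and runs of rare codons. No safe identity threshold is known, so I'll take the lowest practical value and confirm that the translation is unchanged. The supplier must switch automatic optimization off. Recording can start once each plasmid survives regrowth and its maxiprep passes a digest and full sequencing.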